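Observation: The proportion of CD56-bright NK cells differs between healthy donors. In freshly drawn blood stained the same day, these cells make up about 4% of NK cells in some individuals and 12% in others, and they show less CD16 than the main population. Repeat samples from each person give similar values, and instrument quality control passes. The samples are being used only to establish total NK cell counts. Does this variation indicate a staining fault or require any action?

No, this is normal variation between donors and needs no corrective action. CD56-bright cells typically make up around 5 to 10% of blood NK cells, and both 4% and 12% are unremarkable in healthy people. Low or absent CD16 is their expected phenotype. Consistent repeat samples and passing instrument controls also support a stable biological difference.

For total NK counts, make sure the gate on CD3-negative lymphocytes includes both the CD56-bright and CD56-dim populations. Requiring CD16 positivity would miss some of the bright cells and undercount the donors who have more of them. Provided both populations are included, the counts can be reported as they are.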